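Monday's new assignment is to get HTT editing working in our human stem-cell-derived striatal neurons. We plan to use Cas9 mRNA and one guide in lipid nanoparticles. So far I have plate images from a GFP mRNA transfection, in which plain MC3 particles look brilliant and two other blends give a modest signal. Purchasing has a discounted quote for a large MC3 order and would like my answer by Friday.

My answer on Friday will be to buy small amounts of all three. I have no editing data yet, and dropping the modest blends now could mean losing the best editor.

I am tempted to think that MC3's lead will at worst shrink to a tie as editing tops out. That assumes the order survives a change of cargo. GFP is a single short message, whereas I need a long Cas9 message and a little guide active in the same neuron. A particle can be several times brighter and still edit only about half as well. Support for this is thin, so I cannot say how often it happens or assume MC3 will lose. The images establish delivery and may flag toxicity, and the choice has to come from sequencing.

I will first check that the panel is varied, adding an MC3 blend with a cationic cholesterol derivative if we lack one. Each candidate then gets equal masses of Cas9 mRNA and the same chemically modified HTT guide. My starting dose is 125 ng total RNA in 100 µL per 20,000 cells. I will also run a lower dose, where saturation is less likely to hide a gap, and use three or more wells throughout.

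Harvest goes on the calendar for two weeks after dosing, because neurons can keep gaining indels that long. I will express each blend's mean indel fraction as a ratio to plain MC3 at the same dose and day, with viability beside it.

The large order waits until the winner repeats with newly made particles on a new differentiation. Should batch variation swallow the difference, I will choose by toxicity and price.

Adding a repair-targeting siRNA would reopen the question. I would then need two controls at equal total RNA, one with nontargeting siRNA and one containing only Cas9 mRNA and guide.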